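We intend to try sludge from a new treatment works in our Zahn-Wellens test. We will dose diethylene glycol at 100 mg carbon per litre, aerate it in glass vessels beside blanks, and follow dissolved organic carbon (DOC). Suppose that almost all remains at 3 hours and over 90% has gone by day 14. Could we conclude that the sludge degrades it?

Inferring a process from what goes missing overstates it whenever there is a second exit. For that to matter here, the substance or its products must leave the water without being consumed. Some polymers probably do so by releasing fragments that sorb after the 3-hour check, which is why their biodegradation needs confirming by oxygen uptake.

Diethylene glycol is a small, very soluble reference compound, with negligible tendency to sorb or evaporate. Simple references of this kind pass whether judged by DOC or by oxygen.

So yes, you could. Subtract the blanks, confirm that removal reaches the required 70% within 14 days, and accept the sludge as active.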